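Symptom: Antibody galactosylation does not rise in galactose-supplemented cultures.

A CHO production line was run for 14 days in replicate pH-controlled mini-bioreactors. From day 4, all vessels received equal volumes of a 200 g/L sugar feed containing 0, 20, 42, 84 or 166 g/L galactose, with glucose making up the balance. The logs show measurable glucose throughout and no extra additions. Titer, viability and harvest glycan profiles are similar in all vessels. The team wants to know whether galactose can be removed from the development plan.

A negative result for galactose is doubtful when the sugar was given only as boluses on top of the full glucose feed. It may then look inactive even though it would work as a large share of the fed sugar. Here, however, the total was fixed and galactose already supplied about 10 to 83% of it by mass. That source of false negatives is absent, so read the result in the ordinary way.

1. Review the routine assay controls. The glycan standard should pass, and the galactosylated peaks should be resolved and integrated consistently.
2. Calculate galactosylation the same way for every vessel, and plot it against the galactose content of the feed. Compare each level with the glucose-only controls.
3. Compare the replicate scatter with the smallest increase the project could use. If such an increase would have been visible and there is no trend, accept the negative.
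4. File the glucose, viability, osmolality and titer records with the result. Glucose never ran out and nobody topped it up, so the cultures received the intended proportions.
5. Record galactose as ineffective in this line at up to 83% of fed sugar by mass, starting on day 4. Stating the regimen saves a later reader from repeating the work.
6. Remove galactose from the plan. The experiment already used the production line under pH control, so it needs no separate bioreactor confirmation. Pushing the share higher would risk glucose depletion.
7. Move to the next candidate. A metal cofactor such as manganese can be screened with conventional boluses.

This outcome is plausible, because exchanging glucose for a precursor succeeds in some laboratories and not in others. Even where it helps, the contribution of the sugar ratio has not been isolated from those of dose and timing. Check the response afresh if you change production lines.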